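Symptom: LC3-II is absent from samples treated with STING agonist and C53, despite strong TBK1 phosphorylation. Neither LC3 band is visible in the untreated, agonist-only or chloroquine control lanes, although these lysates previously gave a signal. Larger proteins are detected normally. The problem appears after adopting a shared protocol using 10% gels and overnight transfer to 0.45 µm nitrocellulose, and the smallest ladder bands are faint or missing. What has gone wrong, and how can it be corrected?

LC3 is almost certainly being lost during electrophoresis or transfer. Its absence from the controls, together with the missing small ladder bands, means these blots say nothing yet about C53.

LC3-I and LC3-II migrate at roughly 16 and 14 kDa. They can pass through 0.45 µm nitrocellulose overnight, and on a 10% gel they run near the dye front and are easily run off. To distinguish these, inspect the ladder before transfer: small bands that are already missing implicate the gel, while bands that disappear afterwards implicate transfer.

Correct both by running 20 to 30 µg of lysate on a 15% or 4 to 20% gel, stopping before the dye front exits. Wet transfer to methanol-activated 0.2 µm PVDF at 100 V for about 60 minutes in cold buffer containing 20% methanol and no SDS.

Test the untreated and chloroquine samples first. If the small markers return but LC3 does not, use fresh antibody and fresh lysates, as LC3 tolerates freeze-thawing poorly. Once the controls work, C53 may still reduce agonist-induced LC3-II while sparing phospho-TBK1, which is its expected effect.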